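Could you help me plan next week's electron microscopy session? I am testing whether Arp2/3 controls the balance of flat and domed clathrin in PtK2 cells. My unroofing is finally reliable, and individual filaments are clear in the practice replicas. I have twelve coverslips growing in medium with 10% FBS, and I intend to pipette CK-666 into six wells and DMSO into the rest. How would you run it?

Cut the FBS to 0.1% for about 18 hours, and keep it there during 4 hours of 200 µM CK-666. With 2–10% serum, so much branched actin persists that you could miss a real effect. Starve your DMSO wells identically and use them as the comparator, since low serum itself increases flat lattices. Leave a few wells in 10% for reference. Then use those clear replicas to score how often lattices touch branched networks in each group. Trust a negative result only if controls have networks and most treated lattices have lost them.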